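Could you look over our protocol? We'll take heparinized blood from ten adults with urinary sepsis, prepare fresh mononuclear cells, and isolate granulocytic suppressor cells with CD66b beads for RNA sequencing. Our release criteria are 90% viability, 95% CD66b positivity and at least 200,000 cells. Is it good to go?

Your only evidence of identity is the molecule you pull on. Markers earn their names in a few settings, and in others, different cells may share them. For example, untreated rat fat stromal cells already carry several standard markers of myelin-forming cells, so those markers exaggerate attempts to convert them.

Your 95% could similarly exaggerate granulocyte content, leaving you to attribute another lineage's RNA to neutrophils. In sepsis, the product can include CD66b-low CD14⁺CD15⁻ monocytic cells besides CD66b-high granulocytic ones, and both satisfy your criterion. Their usual proportions are poorly known.

Before starting, make CD14 staining mandatory before and after every selection. Plot it against CD66b on live singlets, monocytes included, and don't substitute CD15, which can resolve them poorly in sepsis. For granulocyte-specific libraries, remove CD14⁺ cells first, then select and recheck composition.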